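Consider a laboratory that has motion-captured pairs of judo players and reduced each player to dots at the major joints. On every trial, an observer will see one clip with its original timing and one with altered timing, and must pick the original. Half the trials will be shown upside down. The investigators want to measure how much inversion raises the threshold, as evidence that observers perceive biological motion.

Scramble the timing of the joints inside each limb. Draw three random time offsets, assign them to one limb's three joints, and reuse them, freshly shuffled, in the other limbs. Expect inversion to roughly double the threshold. Shifting whole limbs against each other seems more configural, but it gives about equal thresholds in both orientations, probably because a figure with intact limbs still looks human and inversion harms both alternatives alike. The evidence is limited to fighting pairs drawn with short-lived dots, so pilot both schemes for other displays.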